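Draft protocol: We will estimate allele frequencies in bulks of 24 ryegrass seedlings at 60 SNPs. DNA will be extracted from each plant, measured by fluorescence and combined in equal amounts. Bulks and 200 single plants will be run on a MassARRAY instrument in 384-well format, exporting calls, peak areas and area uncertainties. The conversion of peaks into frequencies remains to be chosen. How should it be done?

Comments: Large seedlings would ordinarily threaten to dominate a bulk, but combining equal amounts of DNA takes care of that.

My concern is that the answer will be a proportion of two signals, one of which may really be nothing. Any background credited to that side pulls an extreme value toward the centre, while a balanced pair hardly notices it.

In these spectra an allele that the plant lacks often receives some area, probably from baseline noise. Homozygotes then lean toward heterozygotes, and a bulk fixed for one allele can appear to be segregating. Taking off the reported uncertainty can remove much of the scatter, although the evidence is limited to cluster plots, and a clean ryegrass panel may gain little. The ends of the scale also need calibrating, because a homozygote mean can lie near 0.75 instead of 1, which a heterozygote correction cannot repair. Please add these steps.

1. For plants and bulks alike, subtract each allele's area uncertainty from its area, giving x for A and y for B.
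2. Mark the assay missing if x + y is below about 3, and set remaining negatives to zero.
3. Calculate p = atan2(y, x)/(π/2), in radians.
4. Plot intensity against p with and without subtraction, checking that homozygotes tighten and weak real peaks survive.
5. Find each SNP's three genotype means from the single plants.
6. Interpolate each bulk linearly between those means, assigning them frequencies of 0, 0.5 and 1, and clamp values outside them.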